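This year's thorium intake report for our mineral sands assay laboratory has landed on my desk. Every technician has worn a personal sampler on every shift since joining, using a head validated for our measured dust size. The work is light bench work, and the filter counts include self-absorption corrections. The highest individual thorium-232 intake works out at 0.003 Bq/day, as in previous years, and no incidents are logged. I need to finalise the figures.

Would these need a urine or lung check? That matters when heavily exposed people are assigned group averages, especially from samplers that miss coarse dust. Here everyone has their own complete, validated record, and intakes are tiny. Even years at 0.003 Bq/day would give only about 0.0006 mBq/day in urine and 0.06 Bq in the lungs, both below detection.

I'll report the air estimates as usual: each person's corrected alpha concentration times hours times 1.2 m³/h, divided by six for thorium-232 at equilibrium. No further adjustment is needed.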